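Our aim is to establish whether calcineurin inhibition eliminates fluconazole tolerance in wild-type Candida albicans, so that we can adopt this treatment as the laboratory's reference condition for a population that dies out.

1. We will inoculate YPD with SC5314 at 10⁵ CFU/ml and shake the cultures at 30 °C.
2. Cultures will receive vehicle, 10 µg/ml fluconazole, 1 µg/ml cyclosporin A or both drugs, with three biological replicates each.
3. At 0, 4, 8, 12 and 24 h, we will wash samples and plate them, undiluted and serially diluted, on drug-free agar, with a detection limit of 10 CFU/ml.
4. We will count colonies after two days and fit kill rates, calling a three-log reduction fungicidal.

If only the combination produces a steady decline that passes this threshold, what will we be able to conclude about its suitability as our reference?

A three-log fall from 10⁵ CFU/ml leaves 100 CFU/ml, ten times the detection limit, so the threshold is measurable. The single-drug arms would show that neither compound is sufficient alone. Drug carryover worries me little, because samples are washed and inhibition on the plate should show up as disagreement between undiluted and diluted counts. Azole-treated cells can clump, but clumping alone is unlikely to produce a steady thousandfold fall.

What I am less sure of is when the cells die. A missing colony tells me that a cell failed somewhere between the flask and two days on agar. Fluconazole disturbs membrane sterols, and calcineurin helps cells survive membrane and ionic stress. Cells given both drugs could therefore be alive in the culture yet unable to survive washing and spreading. That fragility could increase with exposure and appear only in the combination, giving just the curve described. I think real killing is more likely, but the outline cannot separate the two, and a reference for a dying population needs the death to happen in the culture.

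I also cannot extend the fitted line to zero. At the threshold, a 10 ml culture still holds about a thousand colony-forming cells, and even blank plates are compatible with dozens. Those survivors might keep dying, persist or regrow. Stopping at 24 hours and calling three logs fungicidal are conventions that do not tell me which.

I would conclude with confidence that cyclosporin A makes fluconazole fungicidal by the stated definition, in SC5314 under these conditions. That is consistent with most cells needing calcineurin for tolerance, but it does not establish that the population dies out. I would adopt the treatment provisionally, subject to two checks in one further run. First, examine unwashed cells with propidium iodide alongside the plating, since widespread staining would place death in the flask, while mostly unstained cells would leave its timing open. Second, continue to 72 hours and plate the whole remaining culture after washing, to see whether recoverable survivors disappear.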